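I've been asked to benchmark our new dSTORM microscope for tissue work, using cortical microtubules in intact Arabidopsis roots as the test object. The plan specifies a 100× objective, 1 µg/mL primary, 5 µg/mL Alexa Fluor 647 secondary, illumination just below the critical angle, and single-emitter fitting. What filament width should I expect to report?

I notice that I'd be judging an instrument with a thick, richly stained specimen. When positions come from separate flashes, the specimen helps set the resolution. Surplus label adds unfocused light and makes flashes coincide, and good optics can't undo either.

The walls are why I can't rely on TIRF, and the deeper beam will reach dye beyond my focal plane. Dense bundles may blink several molecules at once. So my widths could come out too large, or I might have nothing recognizable to measure, and I'd fail a perfectly good microscope.

Standard secondary concentrations can ruin reconstruction in whole roots, although the evidence from different labs conflicts. I'll find out for our antibodies before reporting anything. The primary stays at 1 µg/mL, and alongside the planned stain I'll try secondary at 0.02, 0.04, 0.1 and 0.4 µg/mL. I'll calculate precision with the background term retained, since it can dominate in tissue. My guess for the winner is 0.04-0.1 µg/mL, provided that the filaments stay whole. I'll run the benchmark at the best concentration that preserves them, and look for single microtubules 50-60 nm wide.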